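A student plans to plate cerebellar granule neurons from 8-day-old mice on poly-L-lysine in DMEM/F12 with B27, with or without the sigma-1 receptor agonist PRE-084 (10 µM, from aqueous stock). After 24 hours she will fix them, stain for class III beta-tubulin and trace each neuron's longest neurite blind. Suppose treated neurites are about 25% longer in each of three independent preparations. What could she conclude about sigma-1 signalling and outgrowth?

The final number comes from neurons that survive dissociation, attach, extend a process, stay on through fixation and can be traced. Losses before dosing affect both arms alike, but PRE-084 could alter who remains at 24 hours. Granule neurons are vulnerable in medium without added potassium, although B27 and the short culture help. If length is otherwise unchanged, a 25% rise in the mean would require removing at least a fifth of the neurons, all with negligible neurites, or adding a substantial long-neurite population. Rescuing struggling cells would more likely shorten the mean. Counts of neurons and condensed nuclei on the same coverslips would reveal such a shift. Fixation and tubulin staining should preserve the main shaft equally in both arms, provided she also applies the same rule to crossing neurites.

The drug goes from water into medium, so there is no solvent effect. Some may bind B27 albumin, and some may be lost by ester hydrolysis, both of which lower exposure. What remains could reach other targets, since 10 µM is roughly a few hundred times its sigma-1 binding affinity or more. However, PRE-084 is quite selective, with affinities for the usual alternative receptors around or weaker than this concentration. Another target would have to be both appreciably occupied and able to drive elongation. That is possible, but less likely than action through sigma-1, which should be well occupied.

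She could conclude that PRE-084 increases longest-neurite length by about 25% in these cultures at 24 hours, supporting the idea that sigma-1 activation promotes early outgrowth. To establish receptor dependence, she should show that an antagonist such as BD1063 or NE-100, also tested alone, or receptor knockout removes the increase. The present result would not show that endogenous sigma-1 activity is needed for normal outgrowth, or identify the downstream pathway.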